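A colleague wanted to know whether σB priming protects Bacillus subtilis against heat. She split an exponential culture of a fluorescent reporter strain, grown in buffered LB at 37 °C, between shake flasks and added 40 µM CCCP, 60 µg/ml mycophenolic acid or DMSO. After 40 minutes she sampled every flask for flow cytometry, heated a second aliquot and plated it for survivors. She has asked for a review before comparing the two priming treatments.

The shared 40-minute incubation needs changing, because these compounds work at very different speeds. In a mother machine, this CCCP dose gives half-maximal fluorescence in roughly 20 minutes and the response then fades. Mycophenolic acid needs roughly 190 minutes to get halfway and then remains high, probably because it acts indirectly through guanine nucleotide depletion. Bulk cultures respond slowly to it too. Her mycophenolic acid cells were therefore heated when barely primed, and poor protection would say little about σB.

She should first run each compound without heat, since the exact times may differ in flasks. CCCP calls for samples every 10 minutes, and mycophenolic acid needs following for at least ten hours. She should dilute into warm medium of the same composition as needed, because stationary phase itself activates σB.

For each sample, she can calculate (mean fluorescence − baseline)/(maximum − baseline). The heat belongs at the brief CCCP peak, and where the mycophenolic acid value stays above about 0.9. Each arm needs a time-matched DMSO control and growth measurements, as prolonged nucleotide depletion could itself change survival.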